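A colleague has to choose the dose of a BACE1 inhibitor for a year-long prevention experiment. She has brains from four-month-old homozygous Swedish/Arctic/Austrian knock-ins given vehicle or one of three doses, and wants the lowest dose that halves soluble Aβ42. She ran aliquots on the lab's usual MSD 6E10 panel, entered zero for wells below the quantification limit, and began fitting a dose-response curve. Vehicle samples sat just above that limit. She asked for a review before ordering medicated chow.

The dose cannot be chosen yet. When vehicle is barely quantifiable, a modest reduction and a near-complete one both become zero, making a weak dose look sufficient. She needs an assay that reaches comfortably below half the vehicle level.

The most useful change is to try the 4G8 version of the panel. It is tempting to rule it out because the Arctic mutation alters its epitope and leaves the 6E10 site intact. However, sensitivity reflects background, accessibility and peptide forms as well as affinity, and 4G8 is reported to do better in young Arctic homozygotes. Support is limited to a single lab's statement, so she should confirm it as follows.

1. Prepare retained tissue in Tris-buffered saline and separate the soluble fraction with a one-hour spin at 100,000 g. Treat the pellet with 5 M guanidine for three hours.
2. Divide pooled vehicle and pooled treated extracts between the two kits. Comparing synthetic peptides alone would miss tissue effects.
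3. Titrate from undiluted soluble extract and from 1:20 pellet extract. Match guanidine in the pellet standards, using 250 mM at that starting dilution.
4. Select the kit that tolerates the most dilution while remaining quantifiable, linear and acceptable in spike recovery. Examine Aβ42 on its own, since good Aβ40 performance will not rescue her endpoint.
5. Rerun the individual animals and calculate, for each dose, fraction remaining = mean treated Aβ42 / mean vehicle Aβ42. Handle unquantifiable wells as values below a limit, without entering zeros.
6. Refit the curve and choose the lowest dose that brings the fraction to 0.5 or less, allowing for uncertainty. If neither kit reaches that range, the dose remains undetermined.

Proportional under-reading of Arctic peptide should cancel in this fraction because all the animals are homozygous. She should list Aβ42/Aβ40 with the concentrations and use Arctic calibrators for any absolute claim. The aged brains at the end of the prevention experiment will need their own kit comparison and greater dilution.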